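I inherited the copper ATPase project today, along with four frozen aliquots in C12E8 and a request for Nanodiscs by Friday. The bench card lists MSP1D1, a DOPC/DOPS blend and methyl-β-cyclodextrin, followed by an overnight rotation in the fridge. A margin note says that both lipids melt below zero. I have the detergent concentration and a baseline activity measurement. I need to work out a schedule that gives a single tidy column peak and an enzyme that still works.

Disc peaks from cyclodextrin reconstitutions get shorter and wider as the assembly temperature drops, even when these lipids stay fluid. So the margin note does not justify the fridge, and I cannot rely on a night's wait to repair things.

I will give the mixture 5 minutes at 30 °C, mix in one mole of cyclodextrin per mole of detergent, and allow 15 minutes there. Ice comes afterwards. That temperature advice rests on empty discs, so I will pilot it, inspect the peak, and compare resolubilised enzyme with my baseline activity.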